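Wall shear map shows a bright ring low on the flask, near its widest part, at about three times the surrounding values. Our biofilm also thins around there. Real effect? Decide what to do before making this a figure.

I'll treat the ring as a probable artefact until it survives a geometry and mesh check. Shear could well be higher there, since the bulk liquid sweeps the widest part of the flask, but I'd expect a broad band. A narrow threefold jump near where the base curve meets the cone suggests a kink in the CAD, coarse STL facets or collapsed wall layers.

First I'll overlay the ring on the surface edges, first-cell height and y+, which needs no new run. If it follows a seam or a change in the layers, or is only one or two cells wide, it is probably numerical. The fix is a tangent blend matched to the real flask, a finer surface export and continuous layers with y+ around 1 or below. Even a slight kink can also lower the simulated liquid line and put a false shoulder in its trailing edge, so I'll look for that at junction height and take wetted fraction from the smoothed geometry too.

The other candidate is the moving contact line, where VOF wall shear is unreliable and grows with refinement. I'll check whether the high values follow the liquid edge in individual frames, then recompute using only faces with a liquid fraction above 0.9, averaged over five settled revolutions.

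The deciding test is a rerun on the smoothed geometry at two wall resolutions. If the ring keeps its position and width, and its magnitude changes by less than about 10%, I'll accept it. If it fades, the corrected map becomes the figure. If it keeps sharpening, I'll report shear averaged over a band, provided that converges, and leave out the peak.

The biofilm doesn't settle this, because wetting time, oxygen supply and rinsing can all vary at that height too. I'll measure thickness against height in at least three flasks, then repeat at a fill or speed predicted to shift the shear pattern. Thinning that follows shear more closely than wetting would be good support.

The figure waits for the rerun. If the ring holds, I'll plot mean shear, wetted fraction and biofilm thickness on one height axis and describe the match as an association.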